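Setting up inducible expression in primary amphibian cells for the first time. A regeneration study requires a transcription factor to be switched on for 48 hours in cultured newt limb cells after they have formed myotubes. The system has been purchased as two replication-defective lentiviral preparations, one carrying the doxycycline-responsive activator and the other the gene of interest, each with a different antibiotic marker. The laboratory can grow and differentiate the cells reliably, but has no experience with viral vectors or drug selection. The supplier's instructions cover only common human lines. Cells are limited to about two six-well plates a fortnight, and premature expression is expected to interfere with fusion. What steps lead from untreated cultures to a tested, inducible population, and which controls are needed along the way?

Transduce and select the cells while they proliferate, then differentiate them and add doxycycline only after fusion. Arrange biosafety approval and training first, usually at BSL-2, and use tetracycline-free serum throughout.

Spend the first batch on pilots in 48-well plates. Find the lowest dose of each antibiotic that kills untransduced cells in 10 to 14 days, trying, for example, 0.5 to 8 µg/mL puromycin or 200 to 1,500 µg/mL G418. Also titrate a constitutive GFP lentivirus, ideally with the activator's promoter, at MOIs of 2, 10 and 50 with 4 µg/mL polybrene. Include a polybrene-only well and read after a week.

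Next, apply the activator overnight to half-confluent cells at their normal temperature. Wait five days, select alongside untransduced cells, let them recover and freeze some. Repeat with the second vector, keeping pools. If uptake is poor, spin at 800 g for an hour.

Finally, give myotubes 0, 10, 100 or 1,000 ng/mL doxycycline for 48 hours, refreshing daily. Immunostain for the factor, and sample after washout, since expression can linger. Activator-only cells given doxycycline control for drug effects. Compare uninduced and parental cells by qPCR and fusion index to detect leak, and reduce the second vector's dose if you find it. Allow three to four months.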